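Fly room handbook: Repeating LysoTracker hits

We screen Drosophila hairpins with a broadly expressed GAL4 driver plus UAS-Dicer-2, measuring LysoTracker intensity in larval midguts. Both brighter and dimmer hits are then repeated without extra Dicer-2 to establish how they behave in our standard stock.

1. Allow for a few strong reversals among many weaker effects, since Dicer-2 can change how deeply and where silencing works. This expectation comes from limited worm evidence, so check it here.
2. Stain both backgrounds together at matched stages, calculating log2(hairpin/own control) to remove baseline differences.
3. Keep and independently repeat hits with confidence intervals on opposite sides of zero, because shrinkage cannot explain them.
4. Retest those with Dicer-2 and a weaker hairpin. Recovering the standard stock's direction suggests depth.
5. Otherwise, compare gut and neuronal drivers, since tissues may contribute opposing effects.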